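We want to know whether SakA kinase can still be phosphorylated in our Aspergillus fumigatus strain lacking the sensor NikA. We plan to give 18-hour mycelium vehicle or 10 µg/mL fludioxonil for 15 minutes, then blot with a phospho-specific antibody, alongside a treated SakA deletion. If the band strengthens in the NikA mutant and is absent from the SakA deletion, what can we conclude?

Most people would worry about antibody specificity, but your SakA deletion lane covers that.

A subtler issue arises whenever a signal outlives the removal of one input: something else may be supplying it, so that input gets too little credit. Your dose is about 100 times what inhibits wild-type growth, enough to bypass NikA partly, and would mislead anyone measuring the sensor's importance.

You, though, are asking only whether SakA can be phosphorylated. The bypass may well be responsible, but phosphorylation by any route answers that question. Use the dose you planned. If the band rises above vehicle, conclude that this strain retains SakA and a working means of phosphorylating it.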